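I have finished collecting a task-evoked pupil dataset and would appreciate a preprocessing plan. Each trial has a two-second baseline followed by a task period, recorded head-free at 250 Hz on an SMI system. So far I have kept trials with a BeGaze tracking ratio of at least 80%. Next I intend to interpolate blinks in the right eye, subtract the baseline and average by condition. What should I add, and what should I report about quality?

Hold off on interpolation until you know how long those blinks are. BeGaze apparently accepts a dropout of any length as a blink, and blinks cost nothing in its ratio. You could be drawing lines across tens of seconds of absent signal.

From the raw export, tally right-eye samples that have a diameter above zero and are not marked as blinks. That tally over 250 gives measured seconds, and measured seconds over trial length gives coverage. Review low-coverage trials, and drop any containing a blink longer than 5,000 ms.

Treat baselines more strictly, since a bad one corrupts the entire corrected trial. Ask for 200 or more valid samples and no blink beyond 500 ms. Be prepared for these checks together to remove a substantial share, possibly over a third, of the trials you kept.

Then cut 100 ms before and after each blink, clean, and recount usable seconds without including interpolated points. Give median and minimum measured and usable seconds for retained trials, and the number each rule excluded.

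The limits have narrow support, so tune them against your own blink and coverage histograms.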